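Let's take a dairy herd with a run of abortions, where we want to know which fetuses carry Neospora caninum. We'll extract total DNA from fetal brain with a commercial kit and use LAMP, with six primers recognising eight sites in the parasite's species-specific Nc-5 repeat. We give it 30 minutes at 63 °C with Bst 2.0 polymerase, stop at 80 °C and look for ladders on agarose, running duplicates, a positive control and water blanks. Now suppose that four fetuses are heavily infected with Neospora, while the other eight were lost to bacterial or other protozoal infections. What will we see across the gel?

We begin with parasite DNA in the brain. Lesions are patchy, and autolysis fragments DNA, so some target stays in unsampled tissue or is degraded. Extraction loses more in debris and on the column, and only a little eluate enters the reaction. Could we lose it all? With heavy infection and a short, multicopy target, we should have a wide margin, while the kit removes most inhibitory lipid and haem.

Next, cattle DNA and any bacterial, Toxoplasma or Sarcocystis DNA enter the tube alongside it. Could these, or stray Hammondia DNA, amplify? They would need several correctly ordered and spaced primer matches, which is very unlikely for a species-specific repeat. Thirty minutes at 63 °C also leaves little opportunity for late, nonspecific amplification.

True target becomes stem-loop concatemers of increasing length. Heating to 80 °C stops the polymerase without destroying them, and on agarose they separate into a ladder, with the largest remaining near the well. Some product can escape as aerosol when we open the tubes. That happens after amplification, so it threatens later runs, and we should keep gel work away from setup and watch the blanks.

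We should therefore see ladders in both duplicates from the four Neospora fetuses and in the positive control. The other eight fetuses and the water blanks should show no ladder, with at most a faint primer signal near the bottom. Our count is four positives out of twelve.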